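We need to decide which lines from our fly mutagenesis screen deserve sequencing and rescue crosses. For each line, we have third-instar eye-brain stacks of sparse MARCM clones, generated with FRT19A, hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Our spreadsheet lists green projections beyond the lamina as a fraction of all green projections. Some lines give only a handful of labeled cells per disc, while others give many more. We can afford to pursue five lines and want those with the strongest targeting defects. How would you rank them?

Correct the counts before ranking, because they probably include Bolwig's nerve. The larval optic nerve is expected to express GFP in this system regardless of Tub-Gal80, and its normal route takes it beyond the lamina. It adds one to both your numerator and your denominator in each hemisphere. Three correctly terminating lamina projections plus the nerve would read as 25% defective, whereas nineteen plus the nerve would read as 5%. You could spend your budget on the lines that simply make the fewest labeled cells.

First, raise some larvae of the complete genotype without heat shock and learn what the nerve looks like. Its escape from repression is a qualitative observation with limited support, so see it in your own stocks before revising anything. Larvae lacking GFP cannot show you this.

Second, return to the images and mark the nerve in each. It arrives from near the mouth hooks, has no cell bodies in the eye-antennal disc, and travels through the stalk to the larval optic neuropil. Avoid simply subtracting one in the spreadsheet, since it may have been torn away. Where it is absent, examine the dissection, stack depth, driver and reporter.

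Third, recount using only axons that connect to green disc cell bodies, reimaging wherever the disc, stalk or lobe is incomplete. Specimens without labeled disc cells should now give no axons and hence no fraction. Reserve suspicion of lost Gal80 for those with the entire photoreceptor field lit.

Fourth, establish cell identity, staining fresh material if necessary. Nuclear Senseless identifies R8, which belongs in the medulla, and Ro-tau-lacZ identifies R2-R5. The latter also stains Bolwig's nerve, so a deep, double-positive bundle is insufficient evidence.

Finally, divide overshooting clonal R2-R5 axons by all clonal R2-R5 axons. Score wild-type FRT19A clones the same way, since a few such axons near the nerve normally enter the medulla. Pursue the lines that exceed this baseline most clearly across animals.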